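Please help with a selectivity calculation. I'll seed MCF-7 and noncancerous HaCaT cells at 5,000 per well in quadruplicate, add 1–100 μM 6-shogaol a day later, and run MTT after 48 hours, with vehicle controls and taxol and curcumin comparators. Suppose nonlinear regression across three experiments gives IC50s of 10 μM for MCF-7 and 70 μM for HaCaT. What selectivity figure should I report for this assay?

A selectivity index divides the IC50 in the noncancerous line by the IC50 in the cancer line, so what matters is whether MTT gives a fair IC50 in each. The assay was developed for cultured mammalian cells, and relies on dye reaching them freely and on formazan rising roughly in proportion to viable cell number. MCF-7 and HaCaT are both metabolically active adherent lines that meet those conditions. They may reduce different amounts of dye per cell, but normalising each to its own vehicle control cancels that.

One possible distortion is that HaCaT cells slow down at confluence, which could make them look resistant. Assuming 96-well plates and roughly one doubling a day, 5,000 cells would become about 20,000 to 40,000 by the reading. They would approach confluence only towards the end, so both lines should be growing through most of the exposure. That is unlikely to create a sevenfold gap.

Another is that shogaol, being phenolic, might reduce some MTT directly and lift the readings at high doses. To move the HaCaT IC50 substantially, it would have to generate a sizeable fraction of the signal from a well of living cells. That is unlikely for a monophenol at these concentrations, and a cell-free well at 100 μM would show any contribution. Both IC50s also fall within your tested range, although 70 μM is near the top and will probably be the less precise estimate.

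Report a selectivity index of 7, calculated as 70 μM divided by 10 μM, alongside both IC50s and their confidence intervals. You could write that 6-shogaol was about sevenfold more potent against MCF-7 cells than against HaCaT immortalised keratinocytes in a 48-hour MTT assay.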